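A cancer researcher would naturally assume that calipers placed around a lump measure the lump. In a mouse's cheek, however, small tumors are buried in muscle, which gets measured along with them. Repeating the reading, even blind, preserves the exaggeration, and an almost tumor-free animal can qualify for an experiment.

A materials chemist may similarly assume that the weight lost by heating coated carbon nanotubes in oxygen is all coating. With certain coatings, the tubes probably burn too, at temperatures they would survive bare, so even a bare-tube blank leaves the estimate high. Both methods sweep in more than their users intend.

Keep them in mind on a visit to an indoor farm.

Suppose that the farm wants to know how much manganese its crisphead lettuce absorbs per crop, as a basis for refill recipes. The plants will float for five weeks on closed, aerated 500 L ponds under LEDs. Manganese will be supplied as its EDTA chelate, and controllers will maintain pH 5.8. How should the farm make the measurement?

An enclosed system makes it tempting to see what has gone and call that consumption. Yet such a figure embraces every exit, just as calipers embrace muscle and a balance registers whatever burns. The intended quantity here is manganese in lettuce, and the surplus is manganese leaving the water by any other path. Testing only the water could overstate the crop's appetite.

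For this element, the surplus ranges from none to over half of the amount depleted. Chelate, controlled pH and tidy accounts for other nutrients offer no guarantee. Precipitation and microbial oxidation are candidates, but remain unproven.

The farm should send plants to the laboratory. Young leaves, mature leaves and roots need separate dry weights and analyses, because mature leaves can be two to six times richer than young ones, and roots cannot be trusted to explain a deficit. Multiplying each weight by its concentration and adding gives uptake. If only water tests are affordable, the farm should treat depletion as a ceiling on uptake and apply no blanket correction.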